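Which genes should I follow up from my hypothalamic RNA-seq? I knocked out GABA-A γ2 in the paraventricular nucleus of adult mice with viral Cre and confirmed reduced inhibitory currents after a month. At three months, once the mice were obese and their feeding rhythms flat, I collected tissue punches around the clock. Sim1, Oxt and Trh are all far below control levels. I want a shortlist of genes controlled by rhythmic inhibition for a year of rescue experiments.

Most people would rank by fold change, but your top hits may simply mark missing neurons. Adult γ2 deletion can look healthy at one month and kill cells during the next two. Before choosing targets, stain for cleaved caspase-3 and count neurons independently of the reporter at weeks four, eight and twelve, alongside Cre-injected wild types. If neurons disappeared, you sequenced a lesion. Build the shortlist instead from adults in which Cre swaps endogenous γ2 for a constantly expressed copy, after confirming steady, near-normal protein and survival until collection.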